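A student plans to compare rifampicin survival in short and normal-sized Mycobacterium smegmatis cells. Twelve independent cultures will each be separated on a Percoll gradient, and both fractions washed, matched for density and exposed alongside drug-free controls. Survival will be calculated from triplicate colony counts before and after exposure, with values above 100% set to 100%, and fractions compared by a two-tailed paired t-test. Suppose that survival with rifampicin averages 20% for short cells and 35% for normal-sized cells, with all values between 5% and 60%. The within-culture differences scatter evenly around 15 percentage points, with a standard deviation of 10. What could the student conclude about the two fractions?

Capping survival at 100% could pile values up at the ceiling and undermine a t-test, but nothing here exceeds 60%, so the cap is never applied. The paired test also needs only the within-culture differences to be roughly normal, and their even scatter gives no cause for concern.

With twelve pairs, the standard error is 10/√12, or about 2.9 percentage points. This gives t ≈ 5.2 on 11 degrees of freedom and p < 0.001. The student can conclude that the short-cell fraction survives this rifampicin exposure less well than the normal-sized fraction, by about 15 percentage points, with a 95% confidence interval of roughly 9 to 21.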